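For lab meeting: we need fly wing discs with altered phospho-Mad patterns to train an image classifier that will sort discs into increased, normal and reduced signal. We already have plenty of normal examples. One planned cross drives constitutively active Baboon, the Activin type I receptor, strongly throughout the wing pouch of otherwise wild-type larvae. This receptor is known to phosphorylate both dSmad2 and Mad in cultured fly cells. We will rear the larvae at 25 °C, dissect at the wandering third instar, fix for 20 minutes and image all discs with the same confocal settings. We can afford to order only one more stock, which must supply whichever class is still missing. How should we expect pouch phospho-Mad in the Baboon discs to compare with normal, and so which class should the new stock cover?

The obvious prediction is increased phospho-Mad, because active Baboon can phosphorylate Mad. However, cultured cells show only that the reaction is possible. The pouch already has strong Dpp-driven phospho-Mad, so the outcome depends on whether Baboon adds more than it displaces.

The addition may be small. These larvae retain dSmad2, Baboon's preferred substrate, which should compete with Mad for the receptor. Strong expression might overcome that competition, but nothing stated establishes this.

The loss could be substantial. Baboon and the Dpp receptor Thickveins share the type II receptor Punt, whose supply is not being raised. Abundant Baboon could tie up Punt in complexes that phosphorylate Mad poorly.

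For illustration, assume that Baboon diverts half the signaling capacity and uses it on Mad one tenth as efficiently. Central signal becomes 0.5 + (0.5 × 0.1) = 0.55 of normal. At five times that efficiency, it is still only 0.5 + (0.5 × 0.5) = 0.75. If Punt is plentiful, however, little is displaced, and signal could stay level or rise. The sum therefore cannot settle the direction, although a clear increase requires efficient Mad phosphorylation despite dSmad2, whereas strong expression favors competition for Punt.

The handling is unlikely to reverse the result, since matched staging, fixation and imaging should affect both genotypes alike.

On balance, pouch phospho-Mad should be expected to be reduced, so the new stock should cover the increased class, using constitutively active Thickveins under the same driver. Confidence is high that Thickveins will raise the signal, but only moderate that Baboon will lower it, because the competition is inferred. With only one order available, a few Baboon discs should be stained beside driver-only controls before the stock is bought or any training labels are assigned.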